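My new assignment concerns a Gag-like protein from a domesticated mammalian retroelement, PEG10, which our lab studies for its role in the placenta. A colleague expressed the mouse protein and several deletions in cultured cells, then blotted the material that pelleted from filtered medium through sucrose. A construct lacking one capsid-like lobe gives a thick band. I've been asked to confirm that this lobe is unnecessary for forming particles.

What else could make that band? Cells shed vesicles, and aggregated protein attached to them could travel through the whole preparation. HIV Gag can pellet strongly despite forming no recognizable particles. That evidence is slim and may not extend to PEG10, but another blot won't tell me. Neither will protease protection, since a vesicle also shields its contents.

I therefore need electron microscopy. I'll transfect the deletion, intact PEG10 and empty vector on separate occasions and fix cells for thin sections at harvest, around two days later. Intact PEG10 will define the expected shell, because I shouldn't assume HIV's dimensions. The vector sample will show what these cells shed anyway. From matched blots, I'll report the mutant's pellet-to-lysate ratio as a percentage of the intact protein's, calling it pelletable release.

If the mutant makes comparable shells, I can support the claim. If sections show none, I'll image the pellet. Finding only irregular material there, with clear shells in the control, would mean the lobe is needed under our conditions, possibly just for folding.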